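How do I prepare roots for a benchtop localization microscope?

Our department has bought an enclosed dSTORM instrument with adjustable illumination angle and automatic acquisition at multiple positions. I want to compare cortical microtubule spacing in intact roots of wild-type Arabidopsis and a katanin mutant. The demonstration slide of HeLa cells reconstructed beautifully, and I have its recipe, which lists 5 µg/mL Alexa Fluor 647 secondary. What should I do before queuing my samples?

Find a much weaker secondary concentration first. HeLa cells allow shallow TIRF excitation, whereas walled roots need deeper light on your instrument too. At 5 µg/mL, stray fluorescence and overlapping emitters can make reconstruction impossible.

With primary fixed at about 1 µg/mL, step the secondary down through 0.4, 0.1, 0.04 and 0.02 µg/mL on wild-type roots. Stop where blinks are well separated but microtubules remain whole, probably near 0.04-0.1 µg/mL. Outcomes differ from lab to lab, so inspect the movies and reconstructions yourself, then apply one concentration to both genotypes.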